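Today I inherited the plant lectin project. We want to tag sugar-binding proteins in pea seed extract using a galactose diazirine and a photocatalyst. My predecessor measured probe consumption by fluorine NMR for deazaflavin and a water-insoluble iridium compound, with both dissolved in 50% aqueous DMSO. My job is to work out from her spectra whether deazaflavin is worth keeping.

I cannot rule it out from these spectra. Once the lamp is on, deazaflavin starts oxidising DMSO to dimethyl sulfone, and that shortens its life. Leftover probe could just mean that the catalyst died early in a solvent chosen for its rival. Our extract is aqueous anyway. I will measure it again in phosphate-buffered saline at pH 7.4, diluting the probe and catalyst stocks a hundredfold each so that DMSO totals 2%. With concentrations and illumination unchanged, that conversion is the one I will use to decide.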